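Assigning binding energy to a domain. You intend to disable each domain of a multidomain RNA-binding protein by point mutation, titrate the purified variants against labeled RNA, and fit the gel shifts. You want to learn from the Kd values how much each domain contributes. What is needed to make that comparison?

Size the complexes, because one band need not mean one protein per RNA. In purified human TRBP, lysine-to-alanine mutations in either RNA-binding domain weaken siRNA binding, yet yield a single, slower complex that enlarges with added protein. For other proteins, start with the same check: run mutant and wild type through Superdex 200 at 330, 650 and 1,300 nM with 300 nM RNA. Calculate binding-energy differences only between steps of matching stoichiometry. For an oversized or growing complex, report apparent Kd and size without assigning the change to the domain.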